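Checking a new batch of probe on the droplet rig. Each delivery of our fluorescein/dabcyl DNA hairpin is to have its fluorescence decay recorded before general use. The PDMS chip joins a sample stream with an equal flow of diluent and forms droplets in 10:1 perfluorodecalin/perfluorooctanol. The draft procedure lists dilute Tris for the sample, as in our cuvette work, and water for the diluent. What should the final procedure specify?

1. Change the buffer to 25 mM Tris (pH 7.5) with 150 mM NaCl and 0.2 mM MgCl2. In this carrier, low salt gives the hairpin a distorted droplet decay, which could be mistaken for a property of the new batch. With 150 mM NaCl, the decay is the one seen in a cuvette.

2. Do not approve dilute Tris on the strength of cuvette readings. Those are the same with little salt as with 150 mM, so they miss the effect entirely.

3. Fill the diluent syringe with the new buffer too. An equal flow of water would halve the NaCl, taking it away from the level known to work.

4. Make the sample 2 µM in hairpin and allow it to equilibrate. The merge then gives the working concentration of 1 µM.

5. Measure at an early and a late channel position. An equilibrated sample in this buffer reads the same at both.

6. Log that decay as the batch record, and write 150 mM NaCl into the procedure for both syringes.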